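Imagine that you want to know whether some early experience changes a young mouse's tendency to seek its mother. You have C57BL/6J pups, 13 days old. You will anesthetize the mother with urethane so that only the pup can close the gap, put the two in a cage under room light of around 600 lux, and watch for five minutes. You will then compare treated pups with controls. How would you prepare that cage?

Many of you would fill it with clean corncob, to keep smells out of the experiment. But people who do this at the bench find that most pups then freeze. We don't know why. And if your controls won't move, you can miss a group difference altogether, or call a motionless pup poorly attached.

So here is the thing to write down: 30 cc of soiled bedding from the pup's own home cage, mixed into 100 cc of clean corncob, for one standard cage. On that, about nine in ten normally reared pups go to their mother. I am passing on working experience, which is less than proof from a head-to-head comparison, and I don't claim the ratio is ideal.

Now for the procedure. Set aside enough bedding from every litter, taking it from the same part of the cage and the same number of days after changing. Spread your mixture evenly. Place the mother the same way each time, start a single pup at one end, and film from above for the five minutes. Keep her warm, and the waiting pups too. After each pup, clean the cage, dry it and put down a new batch made with that litter's bedding.

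Next, draw zones along her belly and her back. Did the pup enter either? How soon? How long did it spend there, and how far was it, on average, from the nearer zone? Then score immobility on its own. Even on the mixture, half to three quarters of pups reared with limited bedding won't approach, and you need to tell sitting still from walking away. Pups that never arrive stay in the analysis as censored observations, and your model must account for litter.

At another age, or in another strain or species, you would check these expectations first. For the pups in front of us, use the mixture and report both immobility and approach.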